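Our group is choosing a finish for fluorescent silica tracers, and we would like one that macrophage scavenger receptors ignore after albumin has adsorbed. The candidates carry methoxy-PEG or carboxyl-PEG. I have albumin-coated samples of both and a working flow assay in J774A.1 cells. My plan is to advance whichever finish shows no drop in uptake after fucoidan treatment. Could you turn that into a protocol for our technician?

Measure fucoidan's effect on each tracer without albumin, and judge the coated version against that baseline. Your present rule could select a tracer that the receptors recognize. Saturating fucoidan can increase particle uptake, so an absent drop may be the sum of stimulation and inhibition. This behavior is known for bare PEG polymersomes in serum-free RAW 264.7 cells. It may not carry over to silica in J774A.1 cells, which the following steps will check.

1. Prepare albumin-free and albumin-coated portions of each finish. Assign both to fucoidan and vehicle wells, and reserve tracer-free wells for both treatments.
2. Wash away the growth medium and use serum-free medium throughout, or the controls will acquire protein.
3. Run a concentration series on both portions. Include 2.5 mg/mL for 30 minutes, followed by two hours with tracer. Do not pass a candidate on a subsaturating dose.
4. Deduct the relevant tracer-free background. For every independent repeat, compute R as the treated median divided by the vehicle median.
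5. For each finish, test the albumin-by-fucoidan interaction on log fluorescence. Tabulate R(coated)/R(bare) as a guide only, since stimulation may differ between the portions.
6. Where the bare signal increases, flag a finish whose coated signal decreases as probably recognized. Treat a steady coated signal as suspect too, because inhibition may be buried in it. A finish whose two signals increase alike shows no sign of albumin recognition.
7. Confirm that the cells remain viable and retain their surface SR-A1. Assess albumin folding by circular dichroism, since a more polar finish need not be gentler. Obtain zeta potentials, particularly for the carboxyl tracer, where charge shielding could increase uptake.

Before committing to a finish, verify the verdict with SR-A1 knockdown or a blocking antibody. Behavior in serum will need its own test.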